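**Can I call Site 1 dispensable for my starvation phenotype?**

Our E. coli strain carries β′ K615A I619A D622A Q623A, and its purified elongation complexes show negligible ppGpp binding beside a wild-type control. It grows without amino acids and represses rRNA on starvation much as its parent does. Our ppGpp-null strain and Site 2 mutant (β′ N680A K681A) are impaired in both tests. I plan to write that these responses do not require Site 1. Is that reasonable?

Your substitutions at I619, D622 and Q623 take out the guanine pocket, and you have already shown the loss of binding. That makes the straightforward interpretation the right one.

A weak or absent phenotype becomes suspect when an allele might leave the site functional. This is the difficulty with the older Site 1 construct, β′ R362A R417A K615A plus ωΔ2–5. It chiefly disrupts phosphate contacts while preserving base recognition, and it can make the site's large role in DNA damage survival appear small. Someone using it would need to remove the base contacts and measure binding before dismissing the site.

That concern does not apply to your strain. Your controls also show that both assays can detect a defective response, and the pattern fits the known division of labor, in which starvation responses depend chiefly on Site 2 and damage survival chiefly on Site 1.

Go ahead and state that Site 1 is not required for growth without amino acids or for rRNA repression under your conditions. Present the binding data alongside the phenotypes.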